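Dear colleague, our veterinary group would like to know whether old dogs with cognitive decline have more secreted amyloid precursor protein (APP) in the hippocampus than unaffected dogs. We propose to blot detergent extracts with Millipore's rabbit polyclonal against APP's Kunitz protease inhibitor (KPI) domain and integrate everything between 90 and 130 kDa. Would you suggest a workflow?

I would identify the bands before choosing that window. In human frontal cortex detergent extracts, your antibody detects an unidentified band near 100 kDa alongside the 120 kDa band that aligns with cleaved APP. Dog hippocampus may or may not behave that way. If it does, your window would count both as APP.

Get antibodies specific to the cleaved forms, sAPPα and sAPPβ, and confirm that they recognize canine protein. Run one or two extracts on a 7.5% SDS gel at 30 μg per lane. Put anti-KPI and mouse anti-sAPPα in separate fluorescence channels, and probe adjacent lanes separately with rabbit anti-sAPPβ. Compare against their upper bands, because the lower ones come from a splice form without KPI.

Quantify whatever aligns as pooled KPI-containing APP. Measure any unmatched band on its own, and present both analyses if including it changes your answer. Full-length APP can carry KPI too, so this antibody cannot establish secretion. If you cannot obtain suitable reference antibodies, report each band separately and make no secretion claim.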